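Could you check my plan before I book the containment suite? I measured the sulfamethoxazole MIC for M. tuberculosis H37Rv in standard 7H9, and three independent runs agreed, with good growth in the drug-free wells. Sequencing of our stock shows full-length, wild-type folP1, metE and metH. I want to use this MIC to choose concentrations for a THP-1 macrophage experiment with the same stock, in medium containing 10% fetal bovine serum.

Go ahead with the MIC you have. Standard broth can understate sulfonamide activity when a strain has defective MetH, because vitamin B12 from the host represses its remaining methionine synthase, MetE, and folate becomes trapped. Your stock has wild-type metH, so it can keep recycling folate when B12 is present.

Choose concentrations below, at and several times above your MIC. Count colonies from treated and untreated macrophages at 0 and 72 hours, and check that the macrophages tolerate the highest concentration.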